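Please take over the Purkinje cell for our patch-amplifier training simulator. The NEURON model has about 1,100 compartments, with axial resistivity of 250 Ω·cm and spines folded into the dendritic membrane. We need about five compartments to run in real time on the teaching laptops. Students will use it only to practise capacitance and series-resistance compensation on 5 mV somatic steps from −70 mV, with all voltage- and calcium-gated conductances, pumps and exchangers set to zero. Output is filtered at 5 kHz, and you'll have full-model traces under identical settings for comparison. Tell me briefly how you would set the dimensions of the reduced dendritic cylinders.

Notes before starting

My starting point would be the ordinary collapse that preserves axial resistance: group branches by distance from the soma, take each cylinder's radius as the square root of the summed squared radii of its parallel branches, and use their average path length. That loses a lot of membrane area, which gets restored by scaling capacitance and leak. I need to decide whether anything about this cell or exercise makes that unsafe.

The scaling will be large for a Purkinje tree, and the cylinders will have unrealistic surface-to-volume ratios. That would distort calcium accumulation and everything driven by it. But the gated conductances, pumps and exchangers are all off, so nothing depends on volume. The amplifier sees only a linear network of resistors and capacitors.

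Spines could trip up the bookkeeping, since they account for much of the dendritic membrane. They are already folded in, though. If I sum each region's actual capacitance and leak conductance from the existing model, they carry over exactly once, with no further correction.

Bandwidth is the more serious question, because students will be turning knobs against the shape of the transient. At 250 Ω·cm, signals near 5 kHz penetrate only some tens of micrometres along a trunk a few micrometres wide. The earliest current therefore charges the soma and nearby dendrite, while the distant tree supplies a slower tail. Five compartments allow five decay components, which should be enough after filtering, provided I don't bury the proximal membrane in one long cylinder. Fine distal branching will be practically invisible from the pipette.

I'll keep the soma and use the standard collapse for four cylinders in series, shortest nearest the soma, leaving axial resistivity unchanged and scaling each region's specific capacitance and leak to recover its original totals. Overlaying the supplied 5 mV traces, with compensation off and on, will show whether the lengths need a small adjustment. I'm quite confident this will feel like the full cell at the controls.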